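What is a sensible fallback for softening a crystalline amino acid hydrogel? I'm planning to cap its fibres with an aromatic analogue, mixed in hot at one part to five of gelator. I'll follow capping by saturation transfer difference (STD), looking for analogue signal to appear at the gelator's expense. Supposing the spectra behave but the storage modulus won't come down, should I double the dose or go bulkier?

Best answer: Both options assume that you are filling a finite set of sites. But anything that grows by recruiting dissolved molecules may recruit the intended blocker too, and carry on growing. Less signal from the original occupant needn't mean that it has been crowded out, since slower release probably has the same effect.

Your cap may really be a building block. Bulkier analogues can enter these fibres, keep exchanging and stiffen the gel, so either fallback could take you further from your goal.

Gelator STD can go down with any mechanical outcome, so find out where things are before changing the recipe. Integrate fully relaxed proton spectra against a coaxial standard and calculate the solid fraction, 1 − visible concentration/total concentration, beside a control with matched gelator. Then run carbon-13 cross-polarisation magic angle spinning without drying the gel. Broad analogue peaks and more solid gelator point to co-assembly. In that case, try a small polar additive, check that it stays dissolved and raises dissolved gelator, and measure the modulus again.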